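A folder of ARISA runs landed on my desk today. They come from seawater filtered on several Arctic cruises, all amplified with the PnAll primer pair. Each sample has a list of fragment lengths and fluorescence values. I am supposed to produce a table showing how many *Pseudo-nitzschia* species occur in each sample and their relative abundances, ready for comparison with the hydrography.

My first impulse is to call every in-range peak a species, but that assumes the primers stay within the genus. In the Arctic they do not. *Fragilariopsis oceanica* is a perfect match and commonly appears at 190 bp. It would double the richness of a one-species sample while diluting that species' abundance.

The table therefore needs an identity column first. After correcting lengths against sequenced products at single-base resolution, I will mark each peak as confirmed *Pseudo-nitzschia*, *F. oceanica* or unassigned. The confirmed Alaskan sizes are 142, 147, 150, 151, 168, 178 and 180 bp, although I need to verify the list for our waters by sequencing.

Richness will be the number of confirmed species, with the *P. seriata* genotypes at 150 and 151 merged. Abundance will be each target's fluorescence over total target fluorescence. No targets means zero richness and undefined proportions.

The other two categories get their own percentages of total fluorescence. Unassigned peaks might be different genera altogether, so I will use them only for an upper richness estimate and an alternative denominator. Any that shift the conclusions need sequencing.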